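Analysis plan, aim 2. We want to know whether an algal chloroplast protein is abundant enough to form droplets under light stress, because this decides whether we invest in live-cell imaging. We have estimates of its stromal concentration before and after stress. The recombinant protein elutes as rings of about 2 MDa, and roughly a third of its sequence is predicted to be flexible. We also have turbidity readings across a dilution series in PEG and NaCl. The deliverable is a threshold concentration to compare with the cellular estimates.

We will measure the threshold on disassembled protein before making any comparison with cellular abundance. Rings can lock up the flexible regions needed for condensation, and PEG may simply clump them. Our existing curve could therefore describe aggregation, while chaperones in the chloroplast may release subunits that behave differently.

1. We will titrate urea, following size by light scattering and folding by circular dichroism, and select the lowest concentration that removes rings while retaining the core. Some helix loss is expected. If the core unfolds first, or assembly proves to drive condensation, we will abandon this route.

2. Protein will meet urea before PEG or salt, and urea will remain throughout. If 3 M is needed, protein in 4 M urea will be mixed equally with 2 M urea, 200 mM NaCl and 20% PEG 8000, both in 20 mM HEPES, pH 7.6. We will confirm that the core tolerates the premix.

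3. At room temperature, we will record turbidity at 350 nm after five minutes and differential interference contrast images after fifteen. Only samples with visible droplets will count as positive.

4. Controls will contain protein with buffer, with urea, and with PEG plus salt. We will also test an assembly-defective mutant without urea, since its droplets would point to disassembly as the cause and away from denaturation.

5. We will vary protein and salt, preferably using that mutant, and bracket the threshold between the highest droplet-free and lowest droplet-containing protein concentrations. Thresholds measured in urea will be flagged as probably too high.

6. We will assess fluidity separately by fusion and photobleaching recovery.

A threshold near or below stromal abundance will justify imaging. The comparison remains rough, because PEG only imitates crowding and total abundance overstates the free subunit pool. It cannot establish that condensates form in cells.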